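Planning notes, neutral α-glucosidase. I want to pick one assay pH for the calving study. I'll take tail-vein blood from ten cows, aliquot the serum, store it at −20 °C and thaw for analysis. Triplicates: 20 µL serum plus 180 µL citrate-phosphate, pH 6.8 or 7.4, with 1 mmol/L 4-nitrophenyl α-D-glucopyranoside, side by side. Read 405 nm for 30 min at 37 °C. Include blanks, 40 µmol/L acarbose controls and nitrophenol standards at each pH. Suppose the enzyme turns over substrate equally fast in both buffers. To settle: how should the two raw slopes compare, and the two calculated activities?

Your reading at 405 nm responds almost entirely to the nitrophenolate anion, so it depends on ionisation as well as the amount released. With a pKa near 7.1, roughly a third of the product is yellow at pH 6.8 and two thirds at pH 7.4. Equal turnover therefore gives unequal slopes. Your standards at each pH undergo the same change and cancel it.

That cancellation requires the standards to match the reaction wells. Serum could nudge the pH, and albumin binds some nitrophenol. However, you are adding only about 2.5 mmol/L bicarbonate, which is small against ordinary-strength citrate-phosphate, so I would expect a minor error compared with the twofold ionisation effect. Reading the standards at 37 °C with 10% serum covers both. Serum colour mainly adds a constant offset, and without enzyme you would see only the slow drift or spontaneous hydrolysis shown by your blanks. The acarbose wells show how much of the rate is inhibitor-sensitive.

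Freezing might cost some activity, but aliquots need only one thaw, and both buffers receive the same thawed serum. Any loss would lower both rates together. To alter this comparison, it would have to selectively destroy an enzyme form with a different pH preference, which nothing here suggests.

Expect the blank-corrected raw slope at pH 7.4 to be about twice that at pH 6.8, and the two calculated activities to be essentially equal when each is converted with its own standard curve. The steeper slope would not mean a more active enzyme. With equal turnover, pH 7.4 is the practical choice for the calving study, because it gives more signal and is somewhat less sensitive to small pH errors.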